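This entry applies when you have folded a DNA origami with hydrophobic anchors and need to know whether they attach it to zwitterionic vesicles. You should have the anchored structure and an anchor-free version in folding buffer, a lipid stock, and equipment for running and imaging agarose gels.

Keep magnesium out of every solution, because it bridges DNA to lipid headgroups and inflates apparent anchoring. Extra NaCl alone is no safeguard, since it disperses in the wells while magnesium arrives from the running buffer.

1. Exchange the origami into 50 mM HEPES, 500 mM NaCl, pH 7.6, so that sodium stabilizes it. Use five 400 µL washes in a prerinsed 100 kDa filter (1,500 × g, about two minutes each), because dilution can leave millimolar magnesium.
2. Check folding by microscopy, since dense structures may suffer.
3. Make vesicles in the same buffer to avoid reintroducing magnesium.
4. Incubate 2–5 nM origami with 0–500 µM lipid, initially for an hour, to reveal dose dependence.
5. Cast and run 1.5% agarose in magnesium-free 0.5× TAE at 65 V for 90 minutes, using ice water to limit heating.
6. Calculate binding as 1 − I/I₀, comparing free-band intensity with lipid (I) and without (I₀).
7. Verify that anchor-free origami remains unshifted at 500 µM lipid, because outcomes differ among laboratories.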